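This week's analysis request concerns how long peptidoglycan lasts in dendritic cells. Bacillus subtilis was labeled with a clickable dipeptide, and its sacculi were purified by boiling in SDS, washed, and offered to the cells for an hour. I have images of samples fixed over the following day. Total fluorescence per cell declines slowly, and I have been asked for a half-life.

I will fit the background-subtracted total per cell directly to L(t) = A·exp(−kt) + C and take ln(2)/k as the label's half-life, provided the decline is large enough to constrain the fit.

Slow fading would be ambiguous with live bacteria, which can rebuild their walls from retained probe and so disguise fast turnover. These cells ate purified sacculi, which have no working synthetic machinery. Lost label cannot be built back in, so I have no reason to add an inhibitor or test for recovery. The existing chase answers the question.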